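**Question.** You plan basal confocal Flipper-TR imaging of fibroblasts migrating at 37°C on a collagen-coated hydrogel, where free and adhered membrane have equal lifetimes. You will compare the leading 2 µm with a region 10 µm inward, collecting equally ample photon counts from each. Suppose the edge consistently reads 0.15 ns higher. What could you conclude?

**Model answer.** Dim edges can bias lifetime fits, but both regions here supply ample photons.

The outer region also includes two closely spaced surfaces, and an unresolved neighbour can be counted as part of the target. In flow chambers, bacteria that have merely settled inflate estimates of attached biofilm in this way.

To shift a lifetime, however, the neighbour must read differently. On glass, free membrane reads about 0.25 ns above adhered membrane, probably producing the 1–2 µm rim found even at retracting edges. There, the long gradient must be measured beyond the rim or against another edge.

On this gel the two lifetimes are equal, so including upper membrane adds photons without adding that offset. The planned subtraction can be read as usual. Lifetime is 0.15 ns higher at the leading edge, which supports higher membrane tension there than 10 µm behind it.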